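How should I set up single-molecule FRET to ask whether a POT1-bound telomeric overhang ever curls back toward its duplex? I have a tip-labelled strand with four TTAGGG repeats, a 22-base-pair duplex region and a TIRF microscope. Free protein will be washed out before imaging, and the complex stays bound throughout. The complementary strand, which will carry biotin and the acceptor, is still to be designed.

You might fear mistaking protein exchange for motion, but your complex stays bound with no free protein around.

The real difficulty is that your target is a region, while your reporter occupies a point. Whenever the meeting place is unknown, the reporter's location determines how much of the encounter you see.

The tempting location here is the junction. With POT1, that placement makes the tip's excursions look smaller, because the closest approach is farther in. You could mistake curling for minor wobble.

Design three complementary strands, since low FRET from the junction alone cannot dismiss looping. Label them at the junction and around four and eight base pairs inside. Under identical conditions, record bare DNA, the bound baseline and hundreds of individual traces for each. Use frames no longer than 100 ms, as spikes last roughly half a second. Compare the dynamic traces, and keep whichever position reproducibly gives the broadest range.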